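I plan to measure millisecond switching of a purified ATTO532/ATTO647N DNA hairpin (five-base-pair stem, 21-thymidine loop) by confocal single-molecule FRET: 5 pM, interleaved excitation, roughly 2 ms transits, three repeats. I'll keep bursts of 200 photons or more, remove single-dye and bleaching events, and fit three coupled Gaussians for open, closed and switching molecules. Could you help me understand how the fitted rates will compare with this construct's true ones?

If my rates came out wrong despite clean stoichiometry and three agreeing repeats, where would I look? I'd work back to the fit, which treats intermediate FRET as switching. A static, doubly labelled intermediate would pass my filters and inflate both rates.

But what would it be? A five-base-pair stem zips almost all at once, a thymidine loop has little competing structure, and dimers or coincident molecules are rare at 5 pM. Bleaching events are already removed. With millisecond switching and 2 ms transits, a large share of bursts should truly be mixed, so a few percent of static contaminants would barely matter. Burst variance analysis on the same photons could expose a larger population.

Could the threshold mislead me? It favours long, bright transits, so I'd use the selected bursts' measured durations in the fit. At 200 photons, shot noise in efficiency is at most about 0.035, far below the open–closed separation, and these dyes should give the two states broadly similar total brightness.

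I therefore expect the fitted opening and closing rates to be close to the labelled construct's true ones, roughly within a few tens of percent, with no large systematic inflation. Millisecond exchange sits where these transits are most informative.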